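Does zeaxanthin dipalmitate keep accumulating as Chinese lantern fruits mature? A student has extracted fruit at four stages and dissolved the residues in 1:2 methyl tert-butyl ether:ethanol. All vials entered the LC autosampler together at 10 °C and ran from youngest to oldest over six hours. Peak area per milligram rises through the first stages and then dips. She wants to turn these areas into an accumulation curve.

Plotting the areas directly could show a late pigment decline that never happened in the fruit. Maturity and waiting time increased together, and this ester can leave cold solution despite the ether, probably by crystallizing.

Suppose a fraction r of the dissolved ester disappears hourly. An initial area A₀ becomes A₀(1 − r) after one hour and A₀(1 − r)^t after t hours. Taking r as roughly 0.1 leaves about half at six hours. Fruit with twice the pigment could thus appear to have gained nothing.

For short waits, the expression approximates A₀ − A₀rt. A line fitted to repeated injections of one vial therefore gives percent hourly drift as 100 × slope / intercept.

Dividing out a common loss is unsafe, because r probably varies with concentration and matrix. Instead, rerun freshly prepared extracts with the autosampler at 20 °C, relying on 0.1–0.2% butylated hydroxytoluene to limit oxidation. Confirm negligible drift by injecting the richest extract hourly from zero to six hours. To check the inferred mechanism, warm, mix, and reinject an original vial, looking for recovery.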